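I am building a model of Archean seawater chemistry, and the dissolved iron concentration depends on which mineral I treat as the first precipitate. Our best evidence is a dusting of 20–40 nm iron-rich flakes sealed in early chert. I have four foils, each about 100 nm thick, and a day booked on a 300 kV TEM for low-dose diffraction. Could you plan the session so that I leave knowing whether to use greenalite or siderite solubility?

Your choice rests on the indexing, and low-dose patterns could mislead you. They preserve the quartz, which dominates the signal and rescatters mineral beams to g(mineral) ± g(quartz), where g is a reciprocal lattice vector. Deleting quartz spots leaves those extras behind. Plan to amorphize the quartz, which loses its order faster than either candidate.

Do the work that needs pristine material first: quartz calibration, texture images and any iron valence measurements, using a defocused probe for valence.

Practice on a spare flake, since dose thresholds have not been measured. Save a starting pattern, then illuminate the entire selected area at imaging intensity, condensing gradually if necessary but never fully. Stop when a halo near 4 Å replaces the quartz spots. Check that the surviving spots have not moved and that no magnetite reflections (2.97 and 2.53 Å) have appeared.

Now tilt and index several flakes. Use greenalite in your model if edge-on plates show both 7.2 Å layers and the roughly 23 Å superlattice. Use siderite if you find 3.59, 2.79, 2.35 and 1.73 Å. Support either assignment with X-ray spectroscopy.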